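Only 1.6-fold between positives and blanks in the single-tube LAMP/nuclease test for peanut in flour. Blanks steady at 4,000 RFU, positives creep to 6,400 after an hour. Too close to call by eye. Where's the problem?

My best bet is that weak cleavage is sitting on top of high reporter background. Steady blanks argue against contamination or ongoing reporter breakdown, while the slow creep suggests a nuclease struggling at LAMP temperature or, less likely, poor amplification.

In one run, compare buffer alone, reporter in buffer, and reporter fully digested with DNase I, all at the same gain. Digestion should give roughly tenfold or more after subtracting buffer. If it only reaches about 6,400, the reporter is your limit, so buy a fresh, short, HPLC-purified one. If buffer alone reads high, look at the plastics and optics.

If there's plenty of headroom, add 1 µL of a finished positive to 20 µL of fresh nuclease mix at its preferred temperature, away from your setup bench. A quick, bright signal means LAMP worked and the nuclease is suffering in the shared tube. If yours tops out near 55 °C, scan the complete mix from 42 to 54 °C, judging by signal over blanks. Modest amplification is enough, though not every primer set will work that cool. You can also try less primer and Bst, which can suppress cleavage, or twice the nuclease and guide, or use AapCas12b at 60 °C. A weak signal in the fresh mix points to amplification or the guide. Run LAMP with dye on neat and tenfold diluted extract, since flour carries inhibitors, and change guides if it amplifies well.

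The fallback is keeping the nuclease in the cap, heated lid off, and spinning it in after cooling. For calling FAM by eye, use blue light and an orange filter.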